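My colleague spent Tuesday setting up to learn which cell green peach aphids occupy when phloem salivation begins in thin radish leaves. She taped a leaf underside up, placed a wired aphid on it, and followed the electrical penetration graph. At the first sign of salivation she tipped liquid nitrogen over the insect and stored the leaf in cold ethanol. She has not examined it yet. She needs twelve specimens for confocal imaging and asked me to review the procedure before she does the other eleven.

The change that matters most is to put the leaf between the nitrogen and the aphid. Liquid landing on the insect tends to knock it loose and extract its stylets, leaving no tips to locate. I recommended this procedure.

1. Strap the leaf, still on its plant, to a rotating holder with an access hole. Attach the gold wire to a contact on that holder so that everything turns together.
2. Once the aphid grips the underside, gently invert the leaf so that it hangs below, with clear space above. If it is already feeding, check that the waveform persists.
3. If suitable vacuum equipment is available, hold the nitrogen under vacuum for several minutes until it freezes, and use it within about 15 seconds of release. This should reduce insulating boiling. Otherwise, test ordinary nitrogen, which may suffice.
4. At salivation, pour onto the top of the leaf with the recording running.
5. Cover it at once with powdered dry ice.
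6. Cut it off into 95% ethanol at −78.5 °C for at least two days. Hold it at −20 °C for at least one day, then warm it slowly in a foam box.
7. Inspect the underside in ethanol under a stereomicroscope with transmitted light. Include leaves without aphids, as bodies usually break off from their stylets.
8. Dissect from the top down to the phloem, removing the xylem, before excising about 50 mm² around the stylets for staining and confocal imaging.

She should verify that each trace lasted until freezing and that the tips are visible, and record unidentifiable cells as uncertain.

Twelve freezes will still be too few. With stylets staying in a third to a half of attempts, she needs at least 24 to 36, plus an allowance for dissection losses. This advice comes from practice on melon, without a measured comparison, so a radish pilot should set the final number.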